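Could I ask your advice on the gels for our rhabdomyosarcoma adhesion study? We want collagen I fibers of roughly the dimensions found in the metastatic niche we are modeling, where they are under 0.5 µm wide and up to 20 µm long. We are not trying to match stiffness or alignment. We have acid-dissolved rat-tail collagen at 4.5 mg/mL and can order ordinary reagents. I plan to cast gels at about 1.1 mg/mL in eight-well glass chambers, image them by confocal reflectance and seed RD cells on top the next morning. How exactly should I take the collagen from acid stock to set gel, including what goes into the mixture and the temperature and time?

Fiber size is largely settled while the collagen assembles, so we should choose the setting conditions from the dimensions we want. Cool, slow gelation favors long, thick bundles, whereas prompt warming at neutral pH and physiological salt gives finer, shorter fibers. Our target is on the fine side, so the usual 37 °C set suits it. Keeping everything cold and working quickly beforehand limits premature assembly.

At 1.1 mg/mL the gel will be soft, but acid-extracted rat-tail collagen normally sets well there, and we aren't matching stiffness. Could the cells feel the glass instead? With 200 µL in a well of roughly 0.7 to 1 cm², we have about two millimeters of gel, ample even allowing for the meniscus. Reflectance can sample fibers within the objective's working distance. It won't give exact widths near the diffraction limit, but it can reveal coarse bundles, which is what matters for an upper bound.

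For the mixture, each milliliter needs 244 µL of stock. Concentrated PBS supplies salt and buffering without the pH drift that bicarbonate brings on the bench. A typical stock in 20 mM acetic acid needs roughly 50 µL of 0.1 M NaOH, though our acid strength is unstated, so pH defines the endpoint. Overnight storage under medium prevents drying and should change the established network little.

Per milliliter, mix on ice 100 µL 10× PBS, 550 µL sterile water and 244 µL collagen. Bring to pH 7.4 with 0.1 M NaOH (roughly 50 µL), then to volume with water. Immediately dispense 200 µL per well and set at 37 °C, humidified, for 60 minutes. Cover with warm medium, image, and hold at 37 °C until seeding next morning. We can be reasonably confident of fibers in roughly your range.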